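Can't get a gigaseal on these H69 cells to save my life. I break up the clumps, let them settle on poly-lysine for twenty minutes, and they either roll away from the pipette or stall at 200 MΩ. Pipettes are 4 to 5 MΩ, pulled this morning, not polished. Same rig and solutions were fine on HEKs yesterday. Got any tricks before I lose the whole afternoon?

Attachment is your likeliest problem, since H69s grow in suspension and any movement spoils a forming seal. Wash them twice in serum-free bath solution, because protein masks poly-lysine, then give them 45 to 60 minutes on freshly coated, well-rinsed glass. Start several coverslips now, and rinse off debris before patching.

Go gently on the clumps too, as the single cells released are often the damaged ones. Try smooth, bright cells at the edge of a small, stuck cluster, though coupling to neighbours can affect the clamp.

Pull slightly smaller tips, around 6 to 8 MΩ, and polish them if you can. With perfusion off, approach from above with minimal positive pressure, pinning the cell against the glass. Release at the dimple, suck gently and hold at -60 to -70 mV once you pass 100 MΩ. Give it two minutes, and try releasing suction if it stalls.

If they stay put but still won't seal, suspect a dirty membrane and try three to five minutes of Accutase, then wash. Sealing in 5 mM calcium can also help. If they still roll, catch one with light suction and seal it lifted off the glass.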